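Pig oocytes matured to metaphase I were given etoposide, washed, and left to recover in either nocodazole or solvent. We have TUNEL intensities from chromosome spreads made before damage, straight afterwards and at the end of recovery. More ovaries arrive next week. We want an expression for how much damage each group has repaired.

Most people would first equate lost fluorescence with repair. To see what that assumes, write signal as baseline + a × B, where B counts induced breaks and a is the fraction the enzyme reaches. Then:

R = (recovered − undamaged)/(freshly damaged − undamaged) = (a_recovered/a_fresh) × (B_recovered/B_fresh).

R measures remaining damage only if access stays constant. In mouse oocytes, damage followed by recovery without microtubules disorganises bivalents, and TUNEL can drop below that of repairing controls while breaks persist. Drug-only controls have no induced breaks, and freshly damaged controls precede recovery, so neither tests a_recovered.

You therefore need to examine the recovered cells themselves. Score cruciform bivalents and normal SMC3 and SMC4 axes, and distrust intensity comparisons wherever structure differs. Next, remove a from the equation by lysing the cells. Run alkaline comets at all three stages, with and without drug, adding neutral comets for double-strand claims. Calculate R per assay and replicate, and accept better repair only if the comets agree.

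Reduced access is an inference from mice, so pigs need testing. Dim, disorganised bivalents alongside persistent tails would indicate missed damage.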